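To find out how bicarbonate transport shapes neuronal activity, physiologists block it with S0859. Unfortunately, the compound can also shut down GABA-A receptors, a principal brake on mature circuits. Extra firing may then be credited to transporters, and vehicle controls cannot expose the mistake.

To find out which membrane-damaging amyloid clusters are born on fibrils, biochemists block fibril surfaces with BRICHOS. This protein also disarms clusters born in solution, which are consequently misclassified. In both cases two things feed the measurement, the tool suppresses both, and only one appears in the conclusion.

**Exercise**

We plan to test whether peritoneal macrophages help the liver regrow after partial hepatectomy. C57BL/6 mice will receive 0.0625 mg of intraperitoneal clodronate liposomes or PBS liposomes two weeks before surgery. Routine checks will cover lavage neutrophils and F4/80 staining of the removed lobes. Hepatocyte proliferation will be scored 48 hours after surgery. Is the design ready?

**Solution**

The treatment has access to a second population that feeds the same readout, so their effects may be inseparable. Cavity macrophages match the transporters and the fibril route. Kupffer cells, reached through lymph and blood, match the receptors and the solution-born clusters. Unlike those, they are killed and replaced. Whether replacements support regrowth equally well is unknown. If they do worse, their deficit will be blamed on missing cavity cells.

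The planned checks cannot exclude this. The dose empties the cavity of residents without overt neutrophilia while removing most Kupffer cells in a day, and apparently some omental macrophages. Replacements express F4/80 but initially lack TIM4.

Add lavage, liver and omentum samples at 24 hours, surgery and endpoint. Gate Kupffer cells as F4/80-high and CD11b-intermediate without requiring TIM4. Normal totals with a reduced TIM4-positive fraction indicate replacement. Before crediting cavity macrophages, test whether 100,000–200,000 purified congenic cells, returned on day eight, rescue proliferation, and establish where they lodge.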